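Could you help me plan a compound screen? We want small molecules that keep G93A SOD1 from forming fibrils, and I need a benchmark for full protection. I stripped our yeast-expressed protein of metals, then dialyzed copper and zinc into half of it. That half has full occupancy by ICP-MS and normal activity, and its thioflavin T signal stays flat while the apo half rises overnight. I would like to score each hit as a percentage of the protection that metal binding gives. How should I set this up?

Validate the benchmark before scoring anything against it. Added copper can irreversibly oxidize free cysteines while leaving ICP-MS and activity normal, so your flat trace may overstate what metals do.

First, obtain unstripped G93A and measure its metals, since copper is often underfilled. Shake it beside the reloaded protein at 37 °C with a Teflon bead, at pH 7 with 0.1 M TCEP. Allow several days, as lags typically run 10 to 35 hours. Also strip some reloaded protein again to see whether aggregation returns.

Meanwhile, compare thiols in the unstripped, apo and reloaded stocks. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. Each labeled cysteine raises the band on SDS-PAGE. If labeling falls, look for +32 or +48 Da by intact mass, and retry labeling after reduction and reductant removal.

Keep your benchmark if thiols survive and inhibition reverses. Otherwise, use unstripped versus apo-protein under your screening conditions, stating the occupancy. The link between oxidation and blocked aggregation is only correlational, but a doubtful benchmark would affect every score.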